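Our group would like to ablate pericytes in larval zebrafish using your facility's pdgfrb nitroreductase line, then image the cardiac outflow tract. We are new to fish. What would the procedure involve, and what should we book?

You'd bathe larvae in metronidazole, which kills nitroreductase-expressing cells, then image them live. Allow one week.

1. Arrange training and confirm animal approval and this line's validated dose with us.
2. Book crosses, ideally with an endothelial reporter, and a fluorescence stereoscope for sorting at 2 days postfertilization.
3. Treat from day 3, typically with fresh 5 to 10 mM metronidazole for 24 hours in darkness. Include vehicle-treated positives and drug-treated negative siblings, about 20 each.
4. Book three to four confocal hours for day 4. Wash, anesthetize, mount ventral side toward the objective in 1% low-melting agarose, and confirm cell loss.

Because pdgfrb is also expressed in outflow tract smooth muscle and other mesenchyme, defects may not be pericyte-specific. Start with a pilot to see which cells disappear. If losses outside the heart confound your results, book a microinjector and try delivering metronidazole into the caudal vein, which drains to the heart. Selectivity is uncertain for this line, so compare heart and brain fluorescence with vehicle-injected controls.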